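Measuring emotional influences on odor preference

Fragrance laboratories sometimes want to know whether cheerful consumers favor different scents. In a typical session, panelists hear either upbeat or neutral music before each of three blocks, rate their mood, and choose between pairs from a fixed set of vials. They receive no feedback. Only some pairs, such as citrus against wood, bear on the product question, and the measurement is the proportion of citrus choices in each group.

Schedule the citrus–wood pairs directly after the first piece of music, with only essential fillers. Any overflow should start the second block. An even distribution looks tidier, but fresh music can renew reported cheerfulness without renewing its influence on choice. Averaging three blocks may lose a third to a half of the effect, requiring a panel two to three times larger.

Extra, later pairs reduce noise while diluting the effect. To weigh the two, use pilot data to score each schedule by R/√(τ² + p(1−p)/n), and take the highest. Here n counts critical trials, p is the mean choice proportion, and τ² is the variance of true proportions within groups. R = Σ w_b × λ^(b−1), where w_b is the share of critical trials in block b and λ is the fraction of the effect retained per block.

Preregister the first-block group contrast as the main test. Evidence for the decline is limited, and its size with odors is uncertain, so plot pilot choice differences by block and by position within blocks. Spread the pairs out if those differences are stable or if their time course is your subject.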